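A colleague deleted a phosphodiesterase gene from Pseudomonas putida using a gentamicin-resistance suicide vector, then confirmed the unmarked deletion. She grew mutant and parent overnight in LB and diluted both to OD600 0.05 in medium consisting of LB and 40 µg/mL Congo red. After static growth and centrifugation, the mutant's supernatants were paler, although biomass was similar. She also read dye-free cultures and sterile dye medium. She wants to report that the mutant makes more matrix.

Her approach is sound, and the usual interpretation applies. Pale supernatants can mislead when gentamicin is included in the dye medium to maintain a plasmid, since the drug can precipitate Congo red and send it into the pellet. Here gentamicin belonged only to strain construction. The overnights were grown in LB, and the assay added nothing but dye, so that source of false binding is absent.

She can finish with the data she has.

1. She should confirm from her notes that all tubes were incubated together, that pellicles were broken up, and that every tube received the same spin. Five minutes at 14,000 × g is appropriate.
2. She should tabulate the supernatant absorbances at 490 nm, measured against plain LB, keeping independent cultures separate.
3. From each sample value, she should subtract the value for the corresponding dye-free culture. This removes the contribution of anything colored that the bacteria secreted.
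4. She should divide the corrected value by that of the sterile dye medium, subtract the result from one, and multiply by 100. This gives the percentage of dye bound.
5. She should present those percentages for mutant and parent, with the spread among replicates and the biomass measurements. Since growth was similar, normalization should change little.

If the difference is clear relative to the variation among replicates, she can report that the deletion increases Congo red binding, consistent with greater matrix production. The dye does not identify which polymer increased, so naming one would require separate evidence. Her methods section should list the composition of both media, which will let readers see what was in contact with the dye. She does not need to add a wash, include an antibiotic control or repeat the experiment.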